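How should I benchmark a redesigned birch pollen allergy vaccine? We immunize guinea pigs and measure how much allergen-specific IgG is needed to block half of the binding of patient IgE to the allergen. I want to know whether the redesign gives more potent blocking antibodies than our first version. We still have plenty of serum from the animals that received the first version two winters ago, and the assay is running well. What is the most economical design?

Most people would immunize only with the redesign and run the old sera alongside. That controls assay drift but leaves cohort differences intact. Limited rabbit evidence suggests that potency per microgram of specific IgG can shift two- to threefold under an identical regimen, and your system may vary too. Randomize one batch among both versions and negative controls, immunize concurrently, and compare only those groups. Retest the old sera separately. If they match their earlier values yet differ from the fresh first-version group, suspect a cohort or lot effect.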